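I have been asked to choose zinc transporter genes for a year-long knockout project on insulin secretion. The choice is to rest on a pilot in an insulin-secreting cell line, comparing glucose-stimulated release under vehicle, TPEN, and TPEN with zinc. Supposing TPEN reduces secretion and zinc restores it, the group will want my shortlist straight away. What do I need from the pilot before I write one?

A hasty shortlist would treat the metal as identified, and could commit our year to the wrong transporters. TPEN also takes Cu(I) from a strong synthetic ligand in aerated, zinc-free buffer, where oxygen traps it as Cu(II). Zinc preloading stops that capture, probably by occupying TPEN and leaving slowly. So I cannot tell from a rescue which metal mattered. TPEN lowers copper and manganese in copper-loaded fibroblasts, and it may do so in our cells.

I need a way to remove copper selectively. Alongside vehicle and TPEN, I will try PSP-2, a membrane-permeant Cu(I) chelator, and PSP-2 loaded with equimolar Cu(I), starting at 10 µM for five hours. Every group needs a viability reading, because dying cells would distort secretion. I will also save pellets for total copper, manganese and zinc by mass spectrometry.

If PSP-2 copies TPEN and its loaded form is inactive and nontoxic, copper genes go to the top, with zinc still on the list. If copper falls and secretion holds, I will check manganese and try one zinc transporter knockdown. The shortlist waits for these results.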